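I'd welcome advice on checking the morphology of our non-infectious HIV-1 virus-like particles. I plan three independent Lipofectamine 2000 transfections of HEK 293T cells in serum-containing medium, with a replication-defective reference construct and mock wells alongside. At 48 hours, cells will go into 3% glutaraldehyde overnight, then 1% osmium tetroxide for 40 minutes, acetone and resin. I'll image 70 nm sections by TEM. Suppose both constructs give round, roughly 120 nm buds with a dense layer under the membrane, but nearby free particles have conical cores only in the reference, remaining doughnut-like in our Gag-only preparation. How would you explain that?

Both constructs appear to assemble normally, since a roughly 120 nm bud with a dense layer beneath its membrane is what an immature Gag lattice looks like. The difference arises around release, when the viral protease cleaves Gag and the freed capsid protein reassembles into a cone. That protease is encoded in pol and delivered as Gag-Pol, so your Gag-only particles lack it. A replication-defective reference can retain it, and the cones indicate that yours does.

I did consider whether the doughnuts could be vesicles or endogenous particles from the cells. Mock wells might not fully cancel that background, because Gag expression could itself alter vesicle shedding. However, vesicles vary widely in size and lack a thick, regular inner shell, and 293T cells are not a notable source of retrovirus-like particles. Contaminants would have to make up most of the free particles while closely matching the neighbouring Gag buds. That is very unlikely, particularly if the mocks show nothing similar.

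Sectioning is the other possible source of confusion, since a 70 nm slice can miss a cone or cut it crosswise so that it looks round. Both preparations have the same particle size and processing, though, so that error should apply equally. It explains why only some mature particles show a clear cone, but it cannot turn a whole population into thick-walled rings. Both samples also contain particles of mixed ages at 48 hours, so timing is a poor explanation.

Your Gag-only particles are therefore budding properly and remaining immature because they have no protease, while the reference particles mature after release. The doughnut is the uncleaved Gag shell around a lucent centre, and is the expected morphology for this construct. An anti-p24 immunoblot of pelleted particles should confirm it, showing mainly Pr55 Gag in your preparation and mainly p24 in the reference.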